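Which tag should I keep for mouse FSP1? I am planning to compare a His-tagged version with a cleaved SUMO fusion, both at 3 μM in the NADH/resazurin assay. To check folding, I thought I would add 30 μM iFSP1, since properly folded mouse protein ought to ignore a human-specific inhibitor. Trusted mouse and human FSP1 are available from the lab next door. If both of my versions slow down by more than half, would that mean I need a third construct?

No. Ordinary wild-type mouse FSP1 slows by more than half under those conditions. With purified protein and resazurin, iFSP1 has an IC50 of approximately 13 μM on mouse and 0.3 μM on human, so 30 μM hits both. The selectivity you have in mind applies to cells treated at 10 μM, and your proposed result would be no evidence of misfolding.

Borrow both trusted proteins and measure their dose-response curves alongside your constructs. Use 3 μM for all the mouse samples and 0.3 μM for human, in 100 mM sodium phosphate, pH 7.0, with 375 mM NaCl. Give them 10 minutes with serially diluted iFSP1 or 0.1% DMSO, add 500 μM NADH, and start with 200 μM resazurin once the 340 nm trace is flat. Read every 15 seconds, take the slope of the first 10 points, and normalize to DMSO. Fit against log dose using three independent runs.

Keep the construct whose uninhibited rate and inhibition curve best match the trusted mouse protein, and if both match, use the one that is easier to purify.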